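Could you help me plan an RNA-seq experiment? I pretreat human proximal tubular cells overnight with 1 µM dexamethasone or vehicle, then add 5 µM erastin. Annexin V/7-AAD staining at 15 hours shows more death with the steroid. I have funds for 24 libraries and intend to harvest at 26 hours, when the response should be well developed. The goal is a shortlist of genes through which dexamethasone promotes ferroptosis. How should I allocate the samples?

Before ordering libraries, find out whether dexamethasone still promotes death at 26 hours. It lowers glutathione, but also induces ferritin and reduces labile iron, so vehicle cultures may overtake treated ones. You could end up labeling protective genes as drivers of death.

Run a pilot at 12, 15, 20, 26 and 30 hours with pretreatment fixed. For each replicate and time, divide the viable fraction with steroid plus erastin by that with vehicle plus erastin. Values below 1 mean sensitization, and values above 1 mean protection. Accept a reversal only with a treatment-by-time interaction and effects in both directions. Measure glutathione, ferritin heavy chain and labile iron in parallel, including steroid-only wells.

If the direction changes, sequence vehicle, steroid, erastin and the combination in each phase, with three biological replicates. That makes 24 libraries. Harvest early within each phase, since extensive death leaves you profiling selected survivors.

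Evidence for reversal comes from one line, and the iron explanation is correlative, so test ferritin by knockdown before calling it causal.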